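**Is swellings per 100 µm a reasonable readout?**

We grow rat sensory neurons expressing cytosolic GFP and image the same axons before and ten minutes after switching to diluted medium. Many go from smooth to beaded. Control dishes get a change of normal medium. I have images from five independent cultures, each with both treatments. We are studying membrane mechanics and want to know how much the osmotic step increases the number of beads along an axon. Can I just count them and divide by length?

**Accepted answer:** Yes, that is the right measurement for your question.

Counts like these need extra calibration when they are used to estimate synapses. A fluorescent fill shows bulges whether or not they contain a release site, and it misses synapses on unswollen shaft. Labs get mixed answers on how large those errors are, so anyone making that inference should check their own axons by electron microscopy.

You are asking about the beads themselves. A change in axon shape is what a volume fill displays, and a bead counts whatever it contains. You can proceed without a synaptic correction.

1. Define a bead before scoring, for example as a local width above a fixed multiple of the neighbouring shaft width. Apply the same definition to every image.
2. Confirm that paired images were taken with the same settings and are in focus and unsaturated, so that apparent widths are comparable.
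3. Choose segments from the baseline images alone, then locate the same stretches at ten minutes. This stops you from favouring axons that responded dramatically.
4. Hide the treatment and time labels, trace each segment and count its beads.
5. Calculate beads per 100 µm as 100 × N / L, where N is the count and L is the traced length in micrometres.
6. Subtract each segment's baseline density from its final density. Differences work better than fold changes here, since smooth axons may start at zero.
7. Average those changes within each dish, then within each treatment for each culture. Subtract the control change from the diluted-medium change to account for handling and imaging.
8. Plot the five resulting differences and report their mean with a 95% confidence interval. The independent cultures are your replicates.

Describe the result as the increase in bead density caused by the osmotic step, and give your bead definition and both osmolalities in the methods.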